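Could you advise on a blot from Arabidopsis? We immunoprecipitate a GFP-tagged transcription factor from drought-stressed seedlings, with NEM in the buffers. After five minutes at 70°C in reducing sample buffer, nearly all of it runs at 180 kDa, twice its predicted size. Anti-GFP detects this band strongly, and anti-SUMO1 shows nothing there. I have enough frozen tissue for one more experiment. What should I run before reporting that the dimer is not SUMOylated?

Use that tissue to break the dimer apart and probe its subunits. A dimer that survives SDS can keep SUMO hidden even on the membrane, while GFP remains accessible.

1. Repeat the pulldown with NEM and divide the beads equally. Prepare one portion as before.
2. Heat the others in 2× SDS loading buffer containing 4% SDS and 200 mM DTT. Try 5, 15, 30 and 60 minutes at 95°C, treating these times as starting guesses. Go cooler and longer if the protein fragments or aggregates.
3. Blot for GFP and select the mildest treatment giving almost entirely monomer. The 90 kDa band must grow as the dimer fades, or you may simply be losing protein.
4. Probe that sample beside the reference for GFP and SUMO1. Look for a shared band about 15–20 kDa above the monomer per SUMO, and confirm it by treating spare beads with SUMO protease before heating.

Evidence for masking is limited, so your dimer may really be unmodified. Report SUMO as undetected only if dissociation worked and a SUMO-positive control was visible.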